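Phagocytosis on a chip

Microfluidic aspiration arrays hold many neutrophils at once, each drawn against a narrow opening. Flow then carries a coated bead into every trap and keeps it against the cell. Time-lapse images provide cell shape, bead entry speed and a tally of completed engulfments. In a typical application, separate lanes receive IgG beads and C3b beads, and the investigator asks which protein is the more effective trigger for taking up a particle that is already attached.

Rank the proteins off the chip, in freely mixed samples, by the share of cell-associated fluorescence that survives external quenching. An aspiration trap resembles a micropipette, where C3b can appear as effective as IgG despite being less effective in suspension. Imposed contact is a suspected cause only. To check a particular chip, run both assays with the same bead size, temperature, antibody source and cell preparation.

For the suspension assay, beads receive a covalent Atto647 oligonucleotide and equal opsonin densities, chosen to keep uptake below its ceiling. Bare beads serve as controls. About ten beads per cell are shaken without serum at 37°C for 10–25 minutes. Paired aliquots then spend ten minutes on ice in either buffer or 1 µM complementary BlackBerry Quencher oligonucleotide before fixation and cytometry.

The internalized fraction equals (Q/U − r)/(1 − r), with Q and U the background-subtracted means of the whole neutrophil population with and without quencher, and r the fractional signal left on quenched free beads. Comparisons are made within donors. The chip remains useful for describing deformation and entry speed.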